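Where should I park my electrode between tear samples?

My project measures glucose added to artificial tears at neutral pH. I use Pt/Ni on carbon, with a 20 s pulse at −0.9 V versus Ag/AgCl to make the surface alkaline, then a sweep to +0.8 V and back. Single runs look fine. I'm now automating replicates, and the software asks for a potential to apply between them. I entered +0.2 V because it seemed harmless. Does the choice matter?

It does, and I would change it to −0.2 V for 60 s. On this kind of electrode, resting at +0.2 V or even 0 V makes repeat performance worse, so later replicates would underestimate glucose.

The sugar reacts at nickel, with platinum serving mainly as the hydroxide source. The working explanation is that the resulting gluconate sticks to oxidized nickel and comes off under a gentle negative bias. That is why the familiar advice to clean platinum oxidatively doesn't carry over.

Put the hold straight after the return sweep, in the same unstirred solution. Then swap in fresh solution, apply your −0.9 V pulse, and sweep immediately. Don't drop the hold on the grounds that −0.9 V is more negative anyway. That pulse doesn't stop the loss, possibly because it makes the adsorbed product react further.

These values haven't been thoroughly optimized. Try repeated runs of your strongest standard on separate electrodes, using no hold and a few potentials around −0.2 V, and compare drift in the actual peak currents. Finish with a blank and a spiked tear sample.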